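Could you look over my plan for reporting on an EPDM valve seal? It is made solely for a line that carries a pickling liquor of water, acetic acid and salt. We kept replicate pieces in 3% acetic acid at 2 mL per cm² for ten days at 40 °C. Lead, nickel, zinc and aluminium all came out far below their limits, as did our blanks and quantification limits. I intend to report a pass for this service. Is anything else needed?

Numbers like yours arise as metals move from the rubber into a liquid chosen to resemble the food, so they apply to foods of that kind. Acid can badly understate lead or nickel release when an elastomer will meet dairy or alcoholic products, which calls for testing in 50% ethanol too. Your seal meets only an acidic, aqueous liquor, and acetic acid represents that well. Go ahead with the data you have. Tabulate each element against its limit, give the exposure conditions, and report a pass for the stated pickling service.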